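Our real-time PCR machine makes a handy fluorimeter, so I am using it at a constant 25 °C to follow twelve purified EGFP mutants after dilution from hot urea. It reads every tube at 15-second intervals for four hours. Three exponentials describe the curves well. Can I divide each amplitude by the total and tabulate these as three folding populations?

First add a companion tube for every mutant, denatured with 5 mM dithionite and diluted into aerated, dithionite-free buffer. Fit one exponential to get its chromophore reoxidation rate. Even unreduced preparations can show maturation, typically 10–20% of recovery near 0.02 min⁻¹ for GFP, so dividing by the total would shrink the true folding fractions. Wherever your freely fitted slowest rate matches its companion's, tabulate that phase as maturation and divide the two faster amplitudes by their own sum. The assignment remains an inference, which you can test by excluding oxygen.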